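When is it safe to name a total after one ingredient? Sequencers seeking a bacterium in mostly mammalian DNA discard the reads that match the host and call the rest bacterial. Repetitive host DNA slips through, so they have less bacterial sequence than they think.

Chemists measure polymer on carbon nanotubes by burning it off at temperatures that bare tubes withstand. With polyamine coatings, the tubes probably burn too, and their lost weight is credited to polymer. Both methods trust a separating step that admits something else.

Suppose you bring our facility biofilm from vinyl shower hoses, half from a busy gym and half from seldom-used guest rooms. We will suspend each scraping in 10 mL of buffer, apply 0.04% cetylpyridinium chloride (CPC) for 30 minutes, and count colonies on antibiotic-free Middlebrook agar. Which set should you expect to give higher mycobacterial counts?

Your count also includes whatever gets past one step. CPC corresponds to the host filter or the furnace temperature, and surviving bacteria to the stray reads or burnt tubes. The idle hoses may well score higher, but partly because they carry more of everything.

In drinking water, this treatment can lose selectivity when background is heavy. Stagnant samples with the highest counts may yield under 10% confirmed mycobacteria, against 75% or more at cleaner taps. For biofilm this is a suspicion, so request heterotrophic plate counts, which warn of it better than mycobacterial qPCR does. High qPCR cannot tell you what grew.

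To settle it, have us identify a random 10% or more of each sample's colonies by MALDI-TOF mass spectrometry. Multiply each count by its own confirmed fraction before comparing hoses.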